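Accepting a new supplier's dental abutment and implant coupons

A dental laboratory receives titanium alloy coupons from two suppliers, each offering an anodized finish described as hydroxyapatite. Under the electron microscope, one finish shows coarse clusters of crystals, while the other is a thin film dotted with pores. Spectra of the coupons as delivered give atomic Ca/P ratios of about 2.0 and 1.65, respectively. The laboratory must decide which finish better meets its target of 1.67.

These readings cannot settle the purchase. A rough anodized face may read as much as 0.5 above a section through the same coating. Apatite can therefore appear too rich in calcium while a calcium-poor film appears ideal. Because the gap differs between finishes, no fixed correction works.

Record thin-film diffraction first. Then embed perpendicular cuts in conductive resin, grind them, and finish with diamond and colloidal silica. Once imaging shows an intact edge, acquire three or more EDS line scans per finish, from alloy to resin, at 12 kV and 5,000–10,000×. Sample thick coatings at three points per micrometer and thin films at ten.

The surface lies where calcium and phosphorus fall away. Keep the 2 µm just beneath it, discarding voids and stopping short of the inner oxide. A film about 1 µm thick calls for 0.5 µm, with some mixing unavoidable. For each scan, Ca/P equals mean calcium atomic percent over mean phosphorus atomic percent.

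Report means and spreads beside the original readings, since polishing can dissolve calcium salts. Absolute accuracy is unproven, so acceptance should also require apatite in the diffraction pattern.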